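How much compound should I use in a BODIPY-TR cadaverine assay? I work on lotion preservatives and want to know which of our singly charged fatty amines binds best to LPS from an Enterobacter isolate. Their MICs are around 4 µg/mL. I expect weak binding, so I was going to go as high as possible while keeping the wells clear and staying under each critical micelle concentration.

Your reading comes from probe brightening as it is pushed off LPS, and a quarter of the MIC may already free much of it. From roughly twice the MIC, it can dim again, probably inside mixed amine–LPS micelles. Neither of your precautions excludes that, and nor does an LPS-free blank. Start with 0.5, 1, 2 and 4 µg/mL. Evidence across LPS types is lacking, so first run one amine up to 16 µg/mL with yours. Report any falling points, but rank on the climbing part, mole for mole.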